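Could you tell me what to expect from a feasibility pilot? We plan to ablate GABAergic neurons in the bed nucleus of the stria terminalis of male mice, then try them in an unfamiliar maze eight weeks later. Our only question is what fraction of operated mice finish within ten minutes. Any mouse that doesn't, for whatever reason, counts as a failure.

Soreness from surgery is the usual worry, but eight weeks allows ample healing.

You are removing inhibitory cells for good and then measuring movement. Circuits that lose their restraint can fire uncontrollably and interrupt behaviour. Probably for that reason, this lesion can cause epilepsy within one to two months, and new surroundings appear to provoke attacks. A seizure or its aftermath could then pass for anxiety, which is why interpreting immobility takes video-EEG.

That error, however, needs someone to assign a reason for stopping, and your count assigns none. A mouse halted by a seizure is correctly scored as failing. Expect that some may fail, though I can't predict how many. Time the runs as planned, and report finishers as a fraction of all operated mice.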